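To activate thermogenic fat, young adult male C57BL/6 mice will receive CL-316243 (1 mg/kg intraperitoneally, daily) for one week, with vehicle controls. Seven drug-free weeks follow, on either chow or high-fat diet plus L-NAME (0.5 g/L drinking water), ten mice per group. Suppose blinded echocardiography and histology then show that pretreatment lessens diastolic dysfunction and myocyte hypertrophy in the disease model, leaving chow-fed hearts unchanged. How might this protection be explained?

Injected CL-316243 enters the circulation and reaches the heart as well as fat, so direct cardiac stimulation deserves consideration. However, it is highly selective for β3 over β1 and β2 receptors, and β3 receptors are abundant in mouse adipocytes but sparse in healthy ventricular myocytes. The drug is then cleared long before the endpoint. A direct action would need to leave a seven-week protective imprint through that small receptor population, which is much less likely than an effect through fat.

In fat, the signal becomes lipolysis, heat production, mitochondrial biogenesis and beige cell recruitment. Acute thermogenesis stops and beiging fades over weeks, but tissue remodelling and altered adipocyte programming can remain. Pretreatment might also reduce subsequent drinking, and therefore L-NAME exposure, but this would require a substantial, sustained change after withdrawal, which is unlikely.

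The likeliest explanation is thus lasting adipose reprogramming that buffers the later metabolic and hypertensive stress. Better fatty acid and glucose handling, less inflammation and altered secreted factors could all reduce myocyte hypertrophy and stiffness, while leaving unstressed chow-fed hearts unchanged. Body composition and blood pressure would help identify the route, and adipocyte-specific β3 receptor deletion or fat transplantation would establish its origin.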